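Dear student,

Sparse Pseudomonas colonies on rich agar containing the antiseptic triclosan might suggest a sample with few bacteria. Yet brief handling in buffered saline can leave these normally resistant cells alive but unable to form colonies there. The mechanism is unknown.

Similarly, mice that watch others learn to fear a tone usually learn that fear readily themselves. House the watchers alone beforehand and, for unknown reasons, they freeze less in the same test. In both cases, preparation shows up in the measurement. Now consider your project.

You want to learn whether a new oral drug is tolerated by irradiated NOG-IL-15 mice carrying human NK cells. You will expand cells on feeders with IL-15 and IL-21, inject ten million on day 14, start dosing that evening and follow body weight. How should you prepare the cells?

Your culture, like the saline or the solitary cage, is a history that enters the test. Cells injected while activated can themselves cause weight loss within two days, masking or exaggerating drug toxicity.

Unlike those examples, this one benefits from deprivation. Wash the cells on day 12 and withhold every cytokine, including IL-15, until injection. This can prevent the reaction while preserving engraftment. Irradiate with only 0.9 Gy, four days before transfer. Other laboratories report mixed results, so first check each donor in undosed mice, weighing them daily against irradiation-only controls.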